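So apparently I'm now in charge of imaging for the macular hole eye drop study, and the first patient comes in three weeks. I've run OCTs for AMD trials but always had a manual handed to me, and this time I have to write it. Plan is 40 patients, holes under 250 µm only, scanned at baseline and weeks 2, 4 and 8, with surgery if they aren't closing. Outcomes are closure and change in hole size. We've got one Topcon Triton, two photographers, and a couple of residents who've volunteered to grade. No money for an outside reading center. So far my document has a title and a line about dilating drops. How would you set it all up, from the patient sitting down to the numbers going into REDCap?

I'd build the manual around identical scans at every visit and two masked graders. Use a dense volume for closure, since small holes can fall between standard scan lines, and radials for size.

1. Prepare. Record study ID, eye and lens status, plus axial length at baseline. Measure acuity, then dilate with 1% tropicamide and 2.5% phenylephrine. Freeze the software version if possible.
2. Acquire. Take a 3 × 3 mm volume with at least 256 B-scans (about 12 µm spacing), a 6 mm radial centered on the hole (about 24 lines, or the most available), and a 7 × 7 mm volume for context. Confirm these on your Triton and save the settings. Use tracking and follow-up mode where available.
3. Check before the patient leaves. Repeat for blinks, motion, decentering or indistinct edges, up to three attempts. Patients often fixate eccentrically, so center on the hole itself.
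4. Measure. Find the radial slice with the widest opening and caliper its narrowest gap, parallel to the pigment epithelium, excluding any operculum. That minimum linear diameter determines eligibility and size change. Holes are often oval, so even dense horizontal slices can read low and admit holes over 250 µm. The difference on your Triton is uncertain, so record the horizontal value from the dense volume too, also useful for comparison with earlier trials. If your protocol specifies horizontal sizing, keep that primary. Also record base diameter, traction, epiretinal membrane and cysts. Fix the display scale at 1:1 µm and include annotated examples.
5. Define closure. Require continuous tissue across the fovea with no full-thickness gap on any slice. Score closed holes as zero, recording residual subfoveal fluid separately.
6. Grade. Have someone else code and shuffle scans, hiding visit and treatment. Residents read independently, and you average their measurements. A retina specialist adjudicates closure disagreements and differences over 25 µm or 10%, whichever is larger (expect many at first). Regrade 10% for repeatability.
7. Enter. Use separate REDCap forms per grader and visit, with scan mode, slice number, range checks and an ungradable option. Back up native files the same day.

Agree the surgery criteria now, scan just before surgery, and count those eyes as not closed by drops. Baseline eligibility needs a prompt separate read.

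Draft this week, certify photographers and train graders on 10 to 15 old holes next week, then rehearse one complete visit through to REDCap.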